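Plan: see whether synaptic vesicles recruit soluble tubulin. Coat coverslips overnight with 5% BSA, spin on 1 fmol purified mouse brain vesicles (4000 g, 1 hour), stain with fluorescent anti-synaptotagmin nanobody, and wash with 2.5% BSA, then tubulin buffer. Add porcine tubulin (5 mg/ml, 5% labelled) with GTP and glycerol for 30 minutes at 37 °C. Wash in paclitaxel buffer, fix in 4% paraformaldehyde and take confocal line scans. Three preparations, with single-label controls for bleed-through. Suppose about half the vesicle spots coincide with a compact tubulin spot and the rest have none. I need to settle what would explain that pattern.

Overlap could arise if sticky flaws in the BSA caught vesicles and tubulin independently. To explain your pattern, though, those flaws would have to hold half the vesicles and still bind tubulin after overnight blocking and another BSA wash. That seems unlikely, and making your tubulin-only control vesicle-free would expose them as similarly abundant puncta.

Tubulin at roughly 50 µM with GTP and glycerol will also polymerise unaided, and paclitaxel preserves the product. Settled microtubules would mostly appear as filaments crossing the field, however. Unrelated compact spots would have to crowd roughly half the surface, at confocal resolution, to hit half the vesicles by chance. Shifting one channel in your images will give you that baseline.

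The likeliest explanation is that vesicles recruit tubulin, with about half the spots retaining enough to detect. The empty half need not be a separate vesicle class. At 5% labelling, a spot holding 14 dimers has roughly even odds of containing no dye, and small vesicle clumps will bind more than single vesicles. Dim positives near single-dye brightness would favour that sampling explanation, whereas bright positives beside blank spots of equal synaptotagmin intensity would indicate real differences in binding or local assembly.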